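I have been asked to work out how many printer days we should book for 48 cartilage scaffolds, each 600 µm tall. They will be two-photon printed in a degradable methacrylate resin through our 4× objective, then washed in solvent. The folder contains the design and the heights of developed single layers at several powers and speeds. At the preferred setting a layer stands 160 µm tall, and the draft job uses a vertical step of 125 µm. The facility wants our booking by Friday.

My estimate depends on the layer count, and nothing in this folder shows that a stack survives washing. Single layers can suggest a step about five times too wide, probably because only the voxel core cures firmly. I could book for five overlapping layers and get stunted, warped or missing scaffolds. A step nearer 25 µm would mean roughly twenty layers or more. That factor rests on one resin and objective, so I need my own value.

I will print 100 × 100 × 600 µm blocks at steps of 10–120 µm, in 10 µm increments, using several powers and speeds that single layers survive. Line spacing, glass treatment and washing will match production. From side views, I will plot measured height over design height and take the widest step that reliably gives sound blocks near a ratio of one.

I cannot expect more power or slower writing to rescue a wide step. I will recover time by scanning faster, check one scaffold before and after development, and multiply its writing time by 48, adding handling. Until then, the booking is provisional.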